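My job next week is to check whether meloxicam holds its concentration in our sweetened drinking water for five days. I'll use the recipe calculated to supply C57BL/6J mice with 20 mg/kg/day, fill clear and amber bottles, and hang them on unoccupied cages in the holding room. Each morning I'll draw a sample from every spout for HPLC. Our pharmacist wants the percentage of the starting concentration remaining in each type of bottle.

That dose and duration give me pause. When mice of this strain drink it, their plasma levels sink below the estimated therapeutic range before lights-off, their guts become inflamed, and some, mostly females, get seriously ill. For days of analgesia I'd be validating carprofen instead.

These cages hold no animals, though. Nothing is swallowing or clearing the drug, and the pharmacist is asking only about the solution. Daily samples suit that question. I'll go ahead, using fresh standards and reporting each concentration as a percentage of day zero.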